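When does a lack of response show that a cell cannot respond? On stripes of the guidance protein EphB1, one population of embryonic neurons is repelled by a standard dose while another spreads evenly. Given fivefold more, the second population collects on the stripes. The lower dose probably generates too little signalling to stop its migration. In general, a dose judged by one response may be inadequate for another.

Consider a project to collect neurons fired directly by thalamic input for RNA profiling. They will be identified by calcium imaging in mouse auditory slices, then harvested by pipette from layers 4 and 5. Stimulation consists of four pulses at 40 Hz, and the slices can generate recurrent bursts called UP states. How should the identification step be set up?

Again, one input governs two responses with separate thresholds. Current replaces protein dose, bursting replaces repulsion, and direct spiking is the response at risk of being missed. Setting the current by the bursts could restrict the profile to the most excitable targets. Simply raising the dose will not work here, however, because imaging is too slow to distinguish direct spikes from those fired during bursts.

The sparse evidence available indicates that UP states often have the lower threshold, so a current weak enough to prevent them also loses directly driven cells. First establish a current that consistently evokes UP states in normal ACSF. Then change to high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate). Provided that bursts cease and the early field potential holds steady, map in this solution over at least nine trials, and confirm spike latencies under 10 ms before harvesting.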